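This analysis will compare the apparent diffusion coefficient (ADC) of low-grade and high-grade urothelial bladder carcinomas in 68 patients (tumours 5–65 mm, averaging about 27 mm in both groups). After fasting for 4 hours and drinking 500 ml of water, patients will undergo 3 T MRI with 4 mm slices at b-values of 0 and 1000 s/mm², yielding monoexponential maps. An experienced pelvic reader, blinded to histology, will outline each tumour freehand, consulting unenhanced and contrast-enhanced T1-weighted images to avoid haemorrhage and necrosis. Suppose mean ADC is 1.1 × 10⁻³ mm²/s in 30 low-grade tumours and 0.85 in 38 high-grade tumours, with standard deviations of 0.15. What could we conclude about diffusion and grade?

The obvious reading is that water diffuses less freely in high-grade tumours, consistent with denser cell packing. The difference is 0.25 × 10⁻³ mm²/s, with a 95% confidence interval of roughly 0.18–0.32.

Freehand outlining could undo this if it consistently admitted more urine or necrosis in one grade. Urine has an ADC of roughly 3 × 10⁻³ mm²/s, so low-grade outlines would need about 12% more of their volume to be urine to create the whole gap. That is implausible for an experienced reader who is blind to histology and outlining similarly sized tumours in both groups. Any necrosis missed despite the T1-weighted images would tend to raise high-grade values and narrow the gap. Ordinary variation in drawing adds scatter, which the standard deviations already include.

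The straightforward conclusion therefore holds: high-grade tumours have a substantially lower mean ADC. The distributions overlap, so a cut-off near 0.98 × 10⁻³ mm²/s would correctly grade roughly four in five of these tumours, assuming approximately normal distributions.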